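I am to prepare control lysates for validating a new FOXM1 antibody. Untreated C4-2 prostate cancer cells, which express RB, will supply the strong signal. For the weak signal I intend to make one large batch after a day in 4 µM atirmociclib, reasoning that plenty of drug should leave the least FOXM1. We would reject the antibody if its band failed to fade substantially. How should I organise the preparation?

I could end up rejecting a good antibody. In cells like these, several E2F-regulated proteins are suppressed by lower doses but partly restored at 4 µM, an effect that may involve other CDKs. Before scaling up, I will compare vehicle, 0.2, 1 and 4 µM in triplicate, staining DNA and blotting FOXM1, cyclin B1, TK1 and phospho-RB with established antibodies. An RB-deficient line and the more selective AU2-94 will serve as controls. I will make the large batch at whichever dose combines the faintest FOXM1 band with G1 arrest.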